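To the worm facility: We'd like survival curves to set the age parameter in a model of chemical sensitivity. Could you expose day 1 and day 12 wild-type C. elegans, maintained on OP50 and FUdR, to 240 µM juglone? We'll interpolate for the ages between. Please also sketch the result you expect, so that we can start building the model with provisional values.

Thanks for the request. Interpolation assumes that the unmeasured values lie between the measured ones. Wherever a response rises and then falls, that assumption removes the maximum, and it can give the later slope the wrong sign. If day 1 is a sensitive age, your model could have worms growing steadily tougher throughout a period when they are actually losing resistance.

Our tentative sketch therefore has three curves, with day 3 surviving longest, day 12 next and day 1 shortest. That order is a particular possibility with acute juglone, and greater uptake in the youngest is only an untested explanation. The evidence comes from one laboratory, and early trends elsewhere are mixed, so leave the time axis schematic until a pilot checks it. Don't reuse the sketch for other stresses, since resistance in liquid can keep rising to about day 6 at 42°C and day 10 in severe peroxide.

Please amend the order to days 1, 3, 5, 8 and 12. We would stagger them onto a single fresh plate batch and score hourly, with three biological replicates of twenty per age. Add 2–4 mM paraquat and a heat assay for comparison, and fit a separate curve for each stressor that is free to peak after day 1.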